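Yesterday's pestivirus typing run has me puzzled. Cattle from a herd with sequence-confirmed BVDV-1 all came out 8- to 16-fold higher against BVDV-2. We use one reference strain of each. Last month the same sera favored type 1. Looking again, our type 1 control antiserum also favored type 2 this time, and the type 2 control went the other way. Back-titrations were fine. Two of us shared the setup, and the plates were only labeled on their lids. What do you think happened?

I think the type 1 and type 2 plates exchanged identities, most likely through swapped lids. Both control antisera reversed along with the herd, which points to a mix-up rather than a change in the cattle. The other good possibility is that the viruses themselves were switched, in the working dilution tubes or at the handover between you. Back-titrations wouldn't catch either, because they measure dose rather than identity.

If you still have the plates, run a typing RT-PCR on a virus control well from each set, along with any leftover working dilutions and the source vials. Correct dilutions with reversed plates mean swapped lids or virus added to the wrong plates. Reversed dilutions put the error at preparation, while reversed vials mean you should check that batch of aliquots before anyone uses it again. Compare the vial lots with last month's too.

Void yesterday's run rather than switching the labels on the results, even though it would then fit type 1 nicely. Repeat with fresh aliquots, labeling the plate bases before filling and giving each virus its own color on tubes, reservoirs and plates. Have only one virus in the cabinet at a time, with one person taking it all the way through.

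If serum is short, start with both controls and three or four herd samples. Should the controls reverse again, go back to verified stocks.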